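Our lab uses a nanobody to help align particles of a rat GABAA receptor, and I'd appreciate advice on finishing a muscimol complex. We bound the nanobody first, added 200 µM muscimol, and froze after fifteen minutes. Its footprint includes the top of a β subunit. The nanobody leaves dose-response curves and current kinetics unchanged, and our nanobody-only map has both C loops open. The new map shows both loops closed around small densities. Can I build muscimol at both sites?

Go ahead and build muscimol in both pockets using your normal procedure. Refine the map without symmetry, fit the protein, and place each ligand in its own density. Then refine with ligand restraints and review the geometry, hydrogen bonds and local fit.

Adding a binder ahead of agonist becomes a worry when that binder is a potentiator. Because it favors the activated conformation, it may pull the lid shut on a subunit it contacts, even with a footprint nowhere near the pocket. The site could then look bound while having admitted nothing. The evidence for that is still slight, and one would check it by reversing the additions.

Your nanobody is functionally silent, however, and the lids stay open when it is bound alone. Muscimol therefore had its ordinary access to both sites, and the closure you see is reasonably attributed to muscimol binding. The β contact gives you no reason to remake the sample. Report the incubation conditions, and include the recordings and nanobody-only map to show that it serves simply as an alignment aid.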